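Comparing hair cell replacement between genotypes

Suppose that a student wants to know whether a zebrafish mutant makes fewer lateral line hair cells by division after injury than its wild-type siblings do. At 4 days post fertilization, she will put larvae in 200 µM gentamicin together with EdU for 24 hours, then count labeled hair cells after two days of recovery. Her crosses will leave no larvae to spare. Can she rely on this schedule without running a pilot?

Yes. In wild types of this age, at this dose and duration, EdU given with gentamicin detects the regenerative increase in labeled hair cells. The seemingly natural alternative, injuring first and labeling afterward, is the one to be wary of. Experience at the bench is that it misses some or all of the increase, even though hair cells grow back within 48 hours of washout.

She should proceed as follows.

1. Divide each genotype into treated and control groups, allowing about ten larvae per group for each of two fixation times.
2. Incubate treated larvae for 24 hours at 28.5°C in embryo medium containing 200 µM gentamicin and 500 µM EdU. Controls receive EdU alone.
3. Wash three times and fix the first set, which establishes how many hair cells remain.
4. Keep the second set in plain medium for 48 hours, then fix it.
5. Perform the click reaction, followed by staining with anti-otoferlin (HCS-1, 1:100) and DAPI (2 µg/ml, 10 minutes).
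6. Score EdU-positive hair cells in neuromasts P1 to P3, using 12 optical slices spaced 1 µm apart, and total hair cells in P1 to P9. Average each count per neuromast within each larva.
7. Compare labeled counts between treated and control larvae of each genotype. Separately, calculate regrowth by subtracting the group's mean total at washout from each recovered larva's total.

Her schedule has not been shown to be the best one, and it would leave out any precursors that begin copying their DNA only after the label is gone. The wording of her conclusion should therefore match the window she used. It should also allow that a lower count in the mutant can mean poorer survival as well as less division.

She can go ahead without a pilot, reporting her counts as hair cells derived from precursors labeled during exposure, with total regrowth presented beside them.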